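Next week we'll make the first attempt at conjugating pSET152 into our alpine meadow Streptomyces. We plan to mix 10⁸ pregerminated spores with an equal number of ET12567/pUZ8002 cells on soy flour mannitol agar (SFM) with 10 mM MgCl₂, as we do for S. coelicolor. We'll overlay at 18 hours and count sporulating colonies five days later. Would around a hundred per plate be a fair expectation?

That estimate assumes that a method's performance travels with it to a different organism. Within one genus, the conditions that permit DNA transfer can differ so much that a dependable procedure gives nothing, even while the recipient grows normally. Your experience is with S. coelicolor, so it sets no lower limit for the meadow isolate. You might get your hundred, or you might get none and mistakenly blame the strain.

The agar itself can be the deciding factor. An isolate that never yields on SFM can give tens to hundreds of exconjugants per plate on casein starch agar. The evidence is slim and the cause unknown, so run the two together next week. A liter of casein starch agar takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, adjusted to pH 7, plus your usual magnesium.

Include S17-1 on each medium. S. coelicolor restricts methylated DNA, but your isolate may not, and then this methylating donor could outperform yours more than tenfold.

Also give the plates a full ten days at least. Exconjugants can emerge late, looking wet and creamy and making no spores. Transfer these to selective agar without extra magnesium or calcium, and count them if PCR confirms integration.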